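A neutrophil can glow green in a zebrafish bred to have green macrophages. It expresses the reporter's gene, mpeg1.1, as do several other cell types, so a sorter collects them all. Checking the sorted cells for green again merely makes the mixture look pure.

In the early chick retina, staining for neurofilament-M supposedly picks out ganglion cells, which connect eye to brain. However, precursors of the other neurons pass through a phase of making it, and swell the tally. In each case the label is real but shared, and it takes independent evidence to tell its bearers apart.

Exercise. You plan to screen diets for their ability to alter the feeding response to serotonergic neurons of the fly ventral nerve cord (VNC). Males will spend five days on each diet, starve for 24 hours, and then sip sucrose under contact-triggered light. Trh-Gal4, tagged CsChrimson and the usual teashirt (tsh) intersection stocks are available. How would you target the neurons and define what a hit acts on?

Solution. The natural choice is a flip-out, in which tsh-LexA and LexAop-Flp remove the repressor from tub>Gal80>. This makes tsh the sole badge of VNC identity, like mpeg1.1 or neurofilament-M. Brain cells admitted with it would be activated too, and a diet acting on them would be misreported as acting on a VNC circuit. Unlike the retinal precursors, though, these extras can be recognised by location.

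Use the flip-out, but assume that it includes a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons. The SEL cells occupy the position of known sugar-responsive neurons. Before screening, count tagged cells in both clusters in several serotonin-stained flies. Define a hit as a diet that modifies the sip lengthening produced by VNC, SEL and PLP neurons together. Narrow that to the VNC only if it holds in flies with demonstrably no brain expression.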